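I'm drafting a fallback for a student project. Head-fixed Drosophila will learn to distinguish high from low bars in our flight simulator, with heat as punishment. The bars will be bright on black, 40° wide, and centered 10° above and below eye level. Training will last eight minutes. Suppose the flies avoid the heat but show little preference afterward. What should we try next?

Consider where the cues sit on an eye that can't move. Some retinal locations serve well for telling patterns apart but poorly for remembering them, a difference that remains unexplained. Escaping punishment doesn't show that a location is suitable.

Your pair averages 0°, where memory on black can be weak. You could spend the project adding heat or training time while the layout holds the score down.

Raise both bars first, so that their average is 10° above the eye's equator. Keeping your separation, that means centers at 0° and +20°. Level each head under a scaled eyepiece with the clamp in its working orientation, since 10° of upward pitch would cancel the change in front. Move the bars themselves, because tilting the head barely shifts lateral images. Judge the new layout by heat-off preference in fresh flies.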